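Preparing a sample can deliver the very substances that defeat its detection. Take nanopore sequencing of positive blood cultures. Removing human cells first offers little extra data, and can leave an impure extract that rapidly disables the pores. Contaminant carryover is probably responsible.

Or take a sugar polymer secreted by diatoms. Concentrate the culture medium, add enzymes that digest the polymer, and you may see nothing until you purify it. Other polymers retained alongside it possibly inhibit the enzymes. Each time, what travels with the target matters.

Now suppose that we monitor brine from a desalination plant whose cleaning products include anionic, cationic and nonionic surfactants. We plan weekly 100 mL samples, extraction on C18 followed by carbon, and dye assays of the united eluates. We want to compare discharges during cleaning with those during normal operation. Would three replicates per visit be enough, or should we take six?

Uniting the eluates gathers the target with its neighbours, just as concentrating that medium does. In seawater extracts, anionics mask cationics, and we should suspect this in brine. An anionic-rich cleaning day could then appear to release less cationic surfactant, and six replicates would agree on the mistake. There is also an effect you couldn't deduce from my examples: cationics make nonionics read high.

Fortunately, the cartridges already provide some purification, with anionics favouring C18 and cationics favouring carbon. Spend your effort on preserving that before adding replicates. Redissolve each dried eluate separately in 4 mL of water, and run all three assays on both. Check the split with a mixed standard in brine, and check masking with cationic spikes. Then add the two amounts for each class, and let the scatter of those totals set your replicate number.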